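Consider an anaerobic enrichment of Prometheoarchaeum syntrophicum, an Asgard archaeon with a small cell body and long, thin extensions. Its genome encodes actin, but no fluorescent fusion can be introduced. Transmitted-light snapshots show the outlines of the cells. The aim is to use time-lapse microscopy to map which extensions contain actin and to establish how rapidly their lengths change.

A filament becomes visible only if a probe enters the cell and binds it. Signal therefore depends on both uptake and affinity, and neither need be preserved between eukaryotes and archaea with divergent actin. It follows that demonstrated labelling should govern the choice. Original FastAct labels living Ca. Lokiarchaeum ossiferum, whereas its relatives FastAct_X and SiR-actin scarcely do. Affinity is the likely reason, though unproven.

Hence start with SPY650-FastAct at 1:1,000 for no less than three hours, and image anoxically on uncoated glass at 640 nm.

Next, a bound probe can alter what it reveals. Write the observed speed as v(stained) = r × v(native). Fluorescence movies give one equation with two unknowns. In Lokiarchaeum, r is roughly one half, too large an effect to ignore and too uncertain to borrow.

A second measurement is therefore necessary. Record unstained cells from the same culture by phase contrast, obtain v(native) = Δlength/Δtime from body-aligned kymographs, and solve for r.

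Because the probe ranking comes from one species, compare alternatives in Prometheoarchaeum and keep the lowest concentration that reveals extensions still moving.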